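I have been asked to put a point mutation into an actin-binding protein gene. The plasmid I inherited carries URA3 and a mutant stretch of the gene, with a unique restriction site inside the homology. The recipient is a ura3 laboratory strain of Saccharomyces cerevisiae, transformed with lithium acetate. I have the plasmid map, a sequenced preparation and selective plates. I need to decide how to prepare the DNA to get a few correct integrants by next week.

My first instinct is to digest the plasmid and transform. Is there any reason to hesitate? Cutting ahead of time can backfire when a donor is electroporated into human fibrosarcoma cells with an intact chromosome. There I would budget for about a third as many colonies, worry about getting no targeted ones, and deliver a circle to be opened inside the cell by I-SceI.

But my recipient is budding yeast. Its recombination machinery readily uses incoming DNA ends, and a cut within the homology is the established way to direct a plasmid to its matching locus. I have no reason to build a nuclease expression system or triple the culture.

So I will digest at the unique site, confirm complete cutting on a gel, transform and select on medium lacking uracil. A no-DNA plate will show any background. I will check both junctions in a handful of colonies. Since integration leaves a duplication, I will then select for plasmid loss on 5-FOA and sequence several survivors, because excision can leave either allele behind.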